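# Split the CD115+ CD11c+ gate before counting F4/80-low peritoneal macrophages

Cells that share a standard lineage marker do not always share an origin. In the resting mouse peritoneum, F4/80-low MHCII+ cells carrying both CD11c and the macrophage marker CD115 (CSF1R) behave as a mixture. The subset shrinks without Flt3L, which conventional dendritic cells (cDCs) need, and its replenishment depends only partly on CCR2, which monocytes need to reach the cavity. Calling every CD115+ cell a macrophage therefore risks overcounting F4/80-low macrophages and undercounting cDCs, while discarding every CD11c+ cell loses real macrophages.

Intracellular RELMα picks out the cells in this gate whose replenishment depends strongly on CCR2, identifying them as monocyte-derived. CD64 does not split the gate, and CD206 appears to do so only incompletely.

RELMα is a partial fix, because a negative stain does not establish lineage. The negative cells are likely cDCs, which would explain the Flt3L dependence. However, monocytes also lack RELMα, so some could be monocyte-derived cells that have not yet switched it on. Reporting this fraction separately keeps your counts useful either way.

Gate live F4/80-low MHCII+ cells after excluding T cells, B cells, neutrophils and eosinophils, and then proceed as follows:

- Count CD115− CD11c+ cells as cDCs and CD115+ CD11c− cells as macrophages. Surface markers are sufficient for these two subsets.
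- After surface staining, fix, permeabilize and stain for RELMα, setting the threshold with a fluorescence-minus-one control. Fixation rules out live sorting.
- Count RELMα+ CD115+ CD11c+ cells as monocyte-derived macrophages.
- Report RELMα− CD115+ CD11c+ cells separately as probable cDCs.

To gauge how much the split matters in your samples, compare your F4/80-low macrophage counts with and without the RELMα-negative double-positive cells. If your conclusion is the same both ways, it does not depend on their lineage.

The split applies to young adult mice on a C57BL/6 background at steady state, with the RELMα lineage evidence coming from females. It isn't established in males, aged mice, other strains, other tissues or inflammation. Type 2 cytokines induce RELMα, so take particular care during type 2 responses. The dominant F4/80-high resident macrophages need no such split, because they are uniformly CD115+ CD11c− and lie outside this gate.

When counting F4/80-low macrophages or cDCs in resting peritoneal lavage, include RELMα by default, and report the RELMα-negative double-positive cells separately from your macrophage total.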